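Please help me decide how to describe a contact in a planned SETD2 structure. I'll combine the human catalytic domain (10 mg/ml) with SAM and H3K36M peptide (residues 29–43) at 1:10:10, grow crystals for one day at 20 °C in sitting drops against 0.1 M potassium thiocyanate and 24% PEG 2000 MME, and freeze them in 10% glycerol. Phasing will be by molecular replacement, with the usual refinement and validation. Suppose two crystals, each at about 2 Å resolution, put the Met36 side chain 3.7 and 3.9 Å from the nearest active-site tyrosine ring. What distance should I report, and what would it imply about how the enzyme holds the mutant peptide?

At about 2 Å resolution, well-ordered side chains are clearly placed, but their atomic coordinates carry an uncertainty of roughly 0.1–0.2 Å, and a distance between two atoms is slightly less certain still. Does the gap between 3.7 and 3.9 Å matter, then? It is within that uncertainty, and both values fall in the normal range for carbon or sulfur packing against an aromatic ring. Neither approaches a clash or a separation that would break the contact, so both crystals tell the same story.

Report about 3.8 Å, giving 3.7 and 3.9 Å as the individual values and naming the atoms measured. Describe it as a van der Waals contact, with a sulfur–aromatic or CH–π contribution according to which atom faces the ring.

It implies that Met36 sits snugly in the channel normally occupied by the substrate lysine, held partly by hydrophobic packing against the tyrosine. That fits with the mutant peptide occupying the active site as an inhibitor that cannot be methylated as lysine would be.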